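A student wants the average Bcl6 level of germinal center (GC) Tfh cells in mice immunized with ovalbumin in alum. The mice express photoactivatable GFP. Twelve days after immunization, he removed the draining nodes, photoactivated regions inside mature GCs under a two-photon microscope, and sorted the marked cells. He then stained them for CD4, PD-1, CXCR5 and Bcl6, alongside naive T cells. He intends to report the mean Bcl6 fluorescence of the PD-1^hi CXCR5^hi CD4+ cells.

A gate's mean is the weighted average of the cells that enter it. Suppose a fraction p are pre-GC cells with intermediate Bcl6 signal I, and the rest are GC-Tfh cells with a much higher signal G. The measured mean is

M = pI + (1 − p)G.

It therefore underestimates G by p(G − I).

Before GCs form, as at days 6–7 of influenza infection, cells can already be PD-1^hi CXCR5^hi. Then p approaches 1 and M approaches I, even though the cells score as Bcl6-positive. Naming cells in such a time course takes both Bcl6 intensity and proof that GCs exist.

Here, the cells were marked while inside mature GCs. Thus p is effectively zero, and M estimates G directly. The student should proceed as intended, applying one gate throughout and reporting each mouse's mean beside the naive value.

Labs disagree somewhat about Bcl6 levels across Tfh stages, so he should check the pattern himself before extending this calculation to earlier, unmarked samples.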